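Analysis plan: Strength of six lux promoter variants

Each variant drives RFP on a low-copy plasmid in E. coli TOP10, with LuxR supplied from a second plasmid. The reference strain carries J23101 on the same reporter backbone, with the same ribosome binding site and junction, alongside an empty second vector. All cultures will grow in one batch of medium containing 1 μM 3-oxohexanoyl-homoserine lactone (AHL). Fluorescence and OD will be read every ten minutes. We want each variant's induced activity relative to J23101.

The reference grown in the shared AHL medium will serve as the denominator. Inducer in a reference culture is a concern when those cells also express LuxR, because the combination can repress J23101 and inflate every ratio. Our reference carries the empty vector and makes no LuxR. AHL alone does not cause this repression, so ordinary normalization applies and no separate medium is needed.

1. We will subtract medium absorbance from OD and background fluorescence from F.
2. For each well, we will calculate S = (dF/dt)/OD and average it over exponential growth.
3. We will express each variant in Relative Promoter Units as S(variant)/S(reference), using the mean of the reference wells on the same plate.
4. We will report the mean and spread across biological replicates, stating that the reference received AHL and lacked LuxR.

Only the test strains bear the cost of making LuxR. That burden is usually small with a low-copy reporter, and all six variants share it. We will rank the variants on these ratios as calculated.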